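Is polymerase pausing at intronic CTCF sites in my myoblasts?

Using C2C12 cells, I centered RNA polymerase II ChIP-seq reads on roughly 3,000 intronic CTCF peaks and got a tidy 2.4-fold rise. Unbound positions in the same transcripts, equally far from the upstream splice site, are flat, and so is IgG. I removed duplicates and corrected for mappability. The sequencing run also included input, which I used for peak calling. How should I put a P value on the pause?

First plot that input around both sets of positions. CTCF sites can deliver two to three times more DNA before any antibody is added, probably because open chromatin fragments and is recovered easily. That could explain your whole rise. Deduplication and mappability correction leave it intact, unbound positions needn't share it, and IgG may be too sparse to show it.

Provided the input matches your ChIP in cells, protocol and approximate depth, process both identically. In each bin, sum read midpoints to get ChIP and input counts at CTCF sites (Ct, It) and controls (Cc, Ic). Compute R = (Ct/It)/(Cc/Ic), and get your P value from Fisher's exact test on [[Ct, It], [Cc, Ic]]. Shuffle site labels repeatedly, keeping each site's ChIP and input together, and tighten the cutoff if clearly over 1% of bins reach P < 0.01.

If R is about one, report no detectable enrichment beyond input. If it is higher, rule out an input dip and seek independent evidence, since active promoters and highly transcribed genes can beat input artifactually. For pausing, look for a coincident sense-strand GRO-seq peak.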